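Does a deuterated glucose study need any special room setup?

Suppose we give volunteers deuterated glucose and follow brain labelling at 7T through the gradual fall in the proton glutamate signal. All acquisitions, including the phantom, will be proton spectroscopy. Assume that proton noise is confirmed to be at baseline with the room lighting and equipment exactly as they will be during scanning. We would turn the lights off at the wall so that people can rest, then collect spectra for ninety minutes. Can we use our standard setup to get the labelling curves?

Yes, your standard setup is appropriate.

The occasion for doing more is direct deuterium detection at 7T, where the receiver works at about 46 MHz. There, magnet room lighting can add noise, and turning it off at the main breaker reduces that noise. The wall switch probably leaves a little, though the evidence comes from only one room and head coil. For those sessions you would confirm that it was safe and then leave the breaker off for participants, prescans and phantoms.

Your tracer contains deuterium, but everything you receive is at the proton frequency, near 300 MHz. You also specify that noise there is at baseline under the very conditions you will scan in. That settles the matter, because there is no excess noise for the breaker to remove. Adding a direct deuterium acquisition would be a different case, as a quiet proton channel does not vouch for 46 MHz.

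For the study you describe, tell volunteers that the room will be dark, close the RF door and monitor them as you always do. Use the wall switch and collect your spectra.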